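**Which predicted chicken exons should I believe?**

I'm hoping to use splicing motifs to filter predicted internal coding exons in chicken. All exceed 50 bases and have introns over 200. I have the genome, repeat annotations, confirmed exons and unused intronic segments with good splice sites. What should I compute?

Most people count motifs inside the exon. In humans, adding flanks discriminates better, especially for silencers.

Using the combined hexamer lists ESEcomb and ESScomb, compute (De − Di) / max(De, Di), taking 0/0 as zero. De is exon coverage, trimming 3 bases per end. Di covers 100 intronic bases per side, skipping 20 upstream and 6 downstream.

Chicken could differ, so match confirmed and unused segments for length, splice-site strength and repeat class. Compare held-out ROC areas for De, Di, this contrast and logistic regression on both coverages. Adopt the winner with cross-validated cutoffs.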